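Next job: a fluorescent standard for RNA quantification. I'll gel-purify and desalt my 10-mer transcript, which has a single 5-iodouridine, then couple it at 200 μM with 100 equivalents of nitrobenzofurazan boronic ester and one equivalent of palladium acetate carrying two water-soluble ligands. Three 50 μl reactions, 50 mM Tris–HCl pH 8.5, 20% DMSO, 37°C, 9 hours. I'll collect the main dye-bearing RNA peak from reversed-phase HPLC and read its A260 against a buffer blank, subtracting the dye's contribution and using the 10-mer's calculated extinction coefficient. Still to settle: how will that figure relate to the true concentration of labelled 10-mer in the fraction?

Your calculation assumes that the fraction differs from the blank only by labelled RNA, and that the RNA and dye absorb together as they do apart.

The first thing to consider is what else could be in that peak. Gel purification removes nucleotides and most wrong-length transcripts, but the coupling can leave iodinated or deiodinated 10-mer, which you would count as product if it co-eluted. On an RNA this short, however, a hydrophobic dye should shift retention well clear of both. The water-soluble catalyst should mostly elute early, and although palladium can bind nucleobases, you have only one equivalent. Residual traces would contribute little against an RNA coefficient of roughly 100,000 per molar per centimetre. The excess dye should also separate, which you can confirm from a constant UV-to-visible ratio across the peak.

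Next, the coefficient describes unmodified RNA in water, whereas yours has a substituted uracil and sits in some organic eluent. Changes in stacking and in the dye's spectrum won't cancel exactly. Still, only one base in ten is altered, and the dye supplies a minor share of the A260. If that share were roughly 10%, even a 30% error in the correction would shift the result by only about 3%.

Finally, the blank may not match the eluent. Acetonitrile and triethylammonium acetate, the usual choices, absorb little at 260 nm. You start with 30 nmol, so even 20% recovery in 1 ml gives an absorbance of roughly 0.6 in a 1 cm cell, and a mismatch of 0.01 would amount to under 2%.

Your figure should therefore be a good estimate of the true concentration of labelled 10-mer, within roughly 10%, limited mainly by the calculated coefficient. I would expect no large bias in either direction and would use it as planned.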